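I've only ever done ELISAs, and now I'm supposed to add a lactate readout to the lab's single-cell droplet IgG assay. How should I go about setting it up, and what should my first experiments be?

Learn the existing IgG assay with a colleague first, then add a fluorescent enzymatic lactate kit in a separate channel, typically orange-red with far-red IgG detection. Unlike ELISA, nothing gets washed away, so you follow signal over time.

Start on a plate with lactate standards in your assay medium, omitting serum and phenol red because they interfere. Next, make cell-free droplets with roughly 0 to 1 mM lactate to find the usable range. Mix blank and high-lactate droplets to check for dye leakage, then test both assays together for cross-talk.

Then try hybridoma cells at about one per five droplets, imaging every 5 to 10 minutes for an hour. Controls treated with 2-deoxyglucose should release less lactate. Wash cells just beforehand and add the enzymes on-chip, or background will swamp your signal.

Finally, run your most activated real cells with and without the kit, checking whole-droplet far-red intensity for fading. With the kit, some mouse B cells destroy Alexa Fluor 647 signal, making their IgG unmeasurable. If many fade, measure IgG kit-free or test another dye.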